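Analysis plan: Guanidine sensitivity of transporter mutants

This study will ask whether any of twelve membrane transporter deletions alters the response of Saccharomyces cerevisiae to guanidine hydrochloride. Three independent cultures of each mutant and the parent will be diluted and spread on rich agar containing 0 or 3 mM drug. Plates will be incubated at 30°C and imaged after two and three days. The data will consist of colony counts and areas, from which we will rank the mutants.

We will divide each strain's growth with drug by its growth without, then compare that ratio with the parent's at the same time point. Colony areas and dilution-corrected counts will be analyzed separately, with uncertainty estimated across independent cultures.

This comparison can break down near 22°C, where 3 mM guanidine may severely inhibit the parent itself. Our plates stay at 30°C, where wild type is barely affected, so we will use the standard dose without preliminary titration. Mutants will be ranked by their ratio divided by the parental ratio.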